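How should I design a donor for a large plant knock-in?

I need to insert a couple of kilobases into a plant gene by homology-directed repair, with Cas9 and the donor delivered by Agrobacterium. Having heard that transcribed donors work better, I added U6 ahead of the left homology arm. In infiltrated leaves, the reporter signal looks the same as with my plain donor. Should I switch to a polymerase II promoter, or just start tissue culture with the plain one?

Best answer: Before doing either, try U6 at the other end, reading back into the donor. A promoter can do nothing on one side and raise knock-in severalfold on the other, so your result applies only to the position and orientation you built. Polymerase III may well stop early, but the aim is to open the donor duplex, which may not need a complete transcript. Settling for the plain donor could leave you with a hundred regenerated plants and no knock-in.

1. Assemble a matched set: no promoter, U6 outside the left arm reading forward, and U6 outside the right arm reading antisense to the insert. Put guide sites around each whole module so that Cas9 releases it from the T-DNA.
2. Infiltrate leaves with the same nuclease and guides throughout, using an in-frame reporter that contains an intron.
3. Measure at two days and divide each signal by the promoterless signal. Do at least three independent experiments.
4. Take the best donor forward. If screening is impossible, use the right-end reverse design.
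5. Consider the staggered cutter vCas9 and donor tethering. To tether, flank the donor with piggyBac terminal repeats and fuse integration-defective piggyBac transposase to the C-terminus of Cas9, since an N-terminal fusion can impair cutting. Do not expect the gains to multiply.
6. Regenerate ln(0.05)/ln(1−p) plants for a 95% chance of at least one event at frequency p. Assuming 3%, that is about 100.
7. Sequence both junctions from outside the arms, confirm that the insertion is complete, and follow its segregation in progeny.

The evidence favoring the right end is thin and does not separate position from orientation, so let your own comparison decide. The mechanism is also unproven. You would need an inactive-promoter control before crediting any gain to transcription.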